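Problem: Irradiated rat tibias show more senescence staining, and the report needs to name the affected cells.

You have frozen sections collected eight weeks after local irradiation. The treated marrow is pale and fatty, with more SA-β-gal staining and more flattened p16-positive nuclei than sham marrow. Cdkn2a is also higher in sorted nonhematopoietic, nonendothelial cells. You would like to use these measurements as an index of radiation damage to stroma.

Possible cause: Some of those flattened nuclei may belong to adipocytes, whose thin rims resemble stromal cells. The qPCR cannot identify them, because most mature adipocytes are lost during digestion and sorting.

Remedy: Score fat cells and stroma separately before building the index.

1. Pair each senescence stain with perilipin and a LepR antibody validated in rat. Use z-stacks to see whether each positive nucleus belongs to a perilipin-positive cell or its neighbor.
2. For adipocytes, perilipin-negative LepR-positive stroma, and other cells, record total cells (N) and positive cells (P) per marrow area in each rat.
3. Divide each type's P by the summed P to locate the signal. Calculate P/N for its positive rate.
4. Compare N and P/N with shams of the same sex. Extra adipocytes at an unchanged rate indicate altered composition. A stromal senescence index needs at least a rise in the stromal rate.

Limits: Mainly adipocytic staining is known from limited evidence in repeatedly injured mouse marrow, so let your own counts decide for irradiated rats. Test colony formation and osteogenesis too, since damaged stroma can lack these markers.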